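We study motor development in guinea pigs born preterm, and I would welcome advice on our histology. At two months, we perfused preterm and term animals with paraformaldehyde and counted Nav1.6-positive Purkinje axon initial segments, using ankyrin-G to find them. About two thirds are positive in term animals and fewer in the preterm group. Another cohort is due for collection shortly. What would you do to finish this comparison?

Use that cohort to test whether the difference survives better staining. Paraformaldehyde and weak antibodies can conceal Nav1.6, and they need not conceal it equally in both groups. The gap could disappear altogether, so even "reduced Nav1.6" is premature. Your term values also look low, since nearly every mature Purkinje segment is positive in healthy mice.

Perfuse with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight. After one night each in 10% and 30% sucrose, cut 20 µm frozen sections. Titrate several Nav1.6 antibodies on term tissue, then incubate blocked sections with the best one and anti-Kv1.2 overnight at room temperature.

Kv1.2 outlines the basket cell pinceau around each Purkinje segment, sparing you a search through the granule layer's dense ankyrin-G. Verify pinceaux in both groups, then report the percentage of Kv1.2-identified segments containing Nav1.6 per animal.

This advice rests on limited mouse evidence that does not separate fixative from antibody. Comparing both fixatives with one antibody and landmark will show what fixation contributes in guinea pigs.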